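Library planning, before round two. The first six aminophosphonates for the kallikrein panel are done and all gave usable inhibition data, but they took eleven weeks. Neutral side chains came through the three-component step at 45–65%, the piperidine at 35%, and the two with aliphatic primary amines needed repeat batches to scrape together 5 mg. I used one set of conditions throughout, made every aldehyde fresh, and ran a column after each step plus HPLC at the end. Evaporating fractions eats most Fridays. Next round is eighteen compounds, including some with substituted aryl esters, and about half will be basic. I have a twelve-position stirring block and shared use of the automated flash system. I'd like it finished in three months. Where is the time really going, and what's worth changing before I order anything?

Most of the time is probably going on purification and remaking the amines, which will hurt more with nine basic targets. Fix those first by carrying lysine-type side chains as azides, reduced with polymer-supported triphenylphosphine in wet THF. Mono-Boc aminopentanal cyclises, di-Boc condenses very poorly, and phthalimide removal can cleave the esters. Boc is fine for piperidines and anilines. Small azides can explode, so keep batches small and shielded, and never distil. Trial one through reduction before ordering everything.

Design the eighteen around a few shared cores and diversify late. Substituted aryl esters generally need their own phosphites, so limit those to two or three, preferably bought, and expect electron-poor ones to hydrolyse more readily. Screen catalyst and solvent for each, starting with copper triflate in DCM for phenyl and boron trifluoride etherate in acetonitrile for 4-acetamidophenyl.

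Buy the stable aldehydes, run condensations in two blocks, and try precipitation from cold methanol. Carry deprotections forward crude, keeping one automated flash and the final HPLC. Pool by LC-MS before evaporating, and freeze-dry aqueous fractions overnight. Allow three weeks for cores, five for analogues and four for purification and repeats.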